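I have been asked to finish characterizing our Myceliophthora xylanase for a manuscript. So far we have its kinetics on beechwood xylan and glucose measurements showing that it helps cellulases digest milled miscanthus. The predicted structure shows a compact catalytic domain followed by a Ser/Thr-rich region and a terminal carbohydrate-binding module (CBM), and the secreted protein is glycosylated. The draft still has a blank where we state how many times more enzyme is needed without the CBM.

That blank could have two answers, depending on where I cut. If I leave the glycosylated linker attached, it may itself hinder the enzyme on biomass and make the CBM look severalfold more useful. Nonspecific sticking is one unproven explanation. The penalty is not seen consistently across labs, so I need a control that tests for it here.

1. Most importantly, I will express three proteins in one host: full-length (F), catalytic domain with linker (L), and catalytic domain only (C).

2. L will stop just before the CBM. For C, I will find the domain's last helix in our model and keep a few residues beyond it, stopping before the Ser/Thr-rich region. Trimming even slightly into the domain can take several degrees off the melting temperature.

3. I will measure melting temperatures and set the hydrolysis temperature well under the lowest. If C does not survive assay conditions, I will remake it longer.

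4. I will measure activity per mole on beechwood xylan and miscanthus. L could look excellent on xylan, melt normally and still struggle on the grass. All dosing will be molar, because matching activity units would load unequal numbers of molecules.

5. I will titrate each protein into constant cellulase over at least two orders of magnitude, with close spacing at the bottom. At one fixed time, I will interpolate the dose D needed for a common glucose yield. I need replicates, error estimates and several target yields, since small yield errors become large dose errors near a plateau.

6. I will calculate D(C)/D(F), the net benefit of the CBM with its linker, and D(L)/D(C), the effect of the leftover linker. Multiplied together, they give what a simple CBM deletion would have shown.

If D(L)/D(C) is about one, either truncation fills the blank. If it is clearly higher, D(C)/D(F) goes there, with the linker ratio beside it. I will state our solids loading and note that neither ratio isolates the CBM perfectly, because a free-ended linker may behave differently from a tethered one.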